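When the blue stain marking senescent cells vanishes from a culture, it is tempting to declare them gone. But after the drug bafilomycin, they can remain, enlarged and unstained. The drug disrupts lysosomes, and probably with them the enzyme that makes the blue.

Fly biologists face a similar temptation. Excess growth signalling depletes DIAP1 protein, ordinarily a gauge of the gene regulator Yorkie, although Yorkie seems to work as before. A cell-death response is possibly to blame. In both cases, the intervention seems to move the gauge independently of what it is meant to measure.

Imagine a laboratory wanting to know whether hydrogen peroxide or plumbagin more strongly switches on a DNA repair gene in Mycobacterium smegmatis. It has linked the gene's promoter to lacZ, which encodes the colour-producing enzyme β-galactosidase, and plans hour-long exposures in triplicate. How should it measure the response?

Here too the gauge would sit inside the treated cell, where any injury to it passes for biological quiet. The promoter corresponds to senescence or Yorkie, and the enzyme to their unreliable markers, so the stronger trigger might look the weaker.

Oxidants can lower this enzyme's activity, probably by damaging it, and so conceal a different share of each response. Survival counts, solvent-only cultures and promoterless constructs won't uncover that. The laboratory should compare messenger RNA by quantitative RT-PCR. Colour earns trust only after each dose has passed two tests: sparing enzyme already extracted from untreated cells, and leaving activity in step with RNA in an always-on fusion.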